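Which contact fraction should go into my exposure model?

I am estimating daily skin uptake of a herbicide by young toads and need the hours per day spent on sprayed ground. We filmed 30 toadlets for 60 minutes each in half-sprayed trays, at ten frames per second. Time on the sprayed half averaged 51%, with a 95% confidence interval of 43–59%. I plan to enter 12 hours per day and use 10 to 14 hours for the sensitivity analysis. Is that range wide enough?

Measure occupancy over about 24 hours before you put it into a daily model. Your interval describes the first hour and sets no limit on avoidance afterwards. Newly placed toads may sit still, and their choice of resting place takes time to emerge. A product that scores near 50% at first could score a quarter or less over the day, which would at least halve your contact time.

Repeat the recordings with infrared light at night. One position every 15 minutes will do, because duration matters far more than frame rate. Discard positions in a narrow midline strip, then calculate each animal's daily contact hours as 24 × treated positions / (treated positions + clean positions). Derive your range from those values. Check that the animals visited both halves, and record for longer if cumulative occupancy is still drifting.

Meanwhile, label the parameter as unmeasured and explore 0 to 24 hours. Keep a full-contact scenario afterwards too, since avoidance in a tray does not demonstrate protection in a field.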